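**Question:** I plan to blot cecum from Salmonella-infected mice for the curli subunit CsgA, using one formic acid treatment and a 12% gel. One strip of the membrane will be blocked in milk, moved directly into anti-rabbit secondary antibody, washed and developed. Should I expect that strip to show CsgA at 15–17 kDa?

**Best answer:** Your fibers are embedded in other material, which can keep a reagent from its target. In gut tissue, one acid treatment can leave curli in the well, possibly because debris protects it. Finding out whether tissue contains curli therefore takes three rounds of 90% formic acid, freezing and lyophilization, with the wells blotted too.

For poor release to change a result, however, the released protein must be detectable. This strip never meets primary antibody, so it can't report CsgA wherever the protein ends up. Expect no CsgA signal, and read any band as background. Develop the strip as planned, since it needs no extra acid.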